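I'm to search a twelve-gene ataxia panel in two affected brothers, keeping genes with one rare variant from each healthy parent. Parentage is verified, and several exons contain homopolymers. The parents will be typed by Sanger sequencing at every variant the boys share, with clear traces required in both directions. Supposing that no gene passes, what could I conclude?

Misattributed paternity is the obvious worry, but parentage is verified.

I am, though, discarding candidates on an all-or-nothing requirement, which loses true cases whenever they fail to display the required property. Electrophysiologists who demand a textbook reversal voltage probably lose valid recordings from tiny cells that way, because leak distorts the measurement.

For that to happen to me, a carrier parent would have to be scored as a noncarrier, as a short-read caller can do beside a homopolymer. But my parental genotypes will come from clear Sanger traces, the very evidence I would use to settle a doubtful call.

So I'll filter as planned. An empty list would mean that the shared variants detected on this panel include no pair inherited one from each parent.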